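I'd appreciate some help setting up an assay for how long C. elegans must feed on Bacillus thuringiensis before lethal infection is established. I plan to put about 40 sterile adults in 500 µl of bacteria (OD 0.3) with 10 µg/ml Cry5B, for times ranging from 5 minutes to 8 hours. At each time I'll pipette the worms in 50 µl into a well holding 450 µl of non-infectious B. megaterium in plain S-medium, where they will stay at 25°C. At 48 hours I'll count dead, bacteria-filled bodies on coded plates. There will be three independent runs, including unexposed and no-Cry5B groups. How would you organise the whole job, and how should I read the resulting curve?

Let's start with what we count. A dead, bacteria-filled worm tells us that infection took hold sometime before 48 hours, so it only measures feeding time if exposure ends at transfer.

Now we draw the transfer. Putting 50 µl into 450 µl is just a tenfold dilution, leaving B. thuringiensis at about OD 0.03 and Cry5B at 1 µg/ml. Our five-minute worms then spend nearly 600 times longer in that mixture than in the intended exposure. Could it be too weak to matter? B. megaterium will compete as food, and plain S-medium supports little growth, but we still have millions of bacteria, a potentially active toxin dose and two days of feeding. Any carcass can release more bacteria.

If brief feeding established nothing, we could therefore still see deaths at the earliest times, looking just like rapid establishment. Neither the unexposed nor the no-Cry5B group would reveal this, because neither contains both carried-over ingredients.

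So we should wash the worms three or four times, diluting at least tenfold each time, before moving them into fresh B. megaterium, and plate the last wash to check removal. The decisive control is unexposed worms given the final carried-over liquid from a washed sample. We also want a zero-time group that is mixed and immediately washed, and continuous exposure as our maximum. We can stagger exposures of 5, 15 and 30 minutes and 1, 2, 4 and 8 hours, record handling time, count worms recovered and score each well 48 hours after its exposure began.

With the single transfer, we couldn't read the curve as a minimum feeding time, and early deaths would probably be inflated. With washing and a carryover control near the unexposed baseline, we can plot the infected fraction against exposure time and report the time to half the plateau as the typical feeding time needed to commit a susceptible worm to lethal infection.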